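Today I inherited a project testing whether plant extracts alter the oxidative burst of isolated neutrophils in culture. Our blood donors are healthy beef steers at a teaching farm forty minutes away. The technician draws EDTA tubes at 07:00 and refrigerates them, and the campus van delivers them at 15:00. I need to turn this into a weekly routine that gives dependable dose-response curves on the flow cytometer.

That van would bring me eight-hour-old blood, and I would be dosing cells of which a fifth or more may already be dying. Cold does not stop neutrophil apoptosis, and ordering citrate dextrose tubes would not help. An untreated control would share the damage, so it could not tell me how fresh cells respond to an extract.

I need to be isolating by 10:00, three hours after the first steer is bled. Allowing ten minutes to pack, forty to drive, ten to unload and thirty in reserve leaves ninety minutes for bleeding. I will fetch the tubes myself and keep the delay the same each week, because function can drift even over the early hours.

Each preparation gets a granulocyte marker, annexin V and propidium iodide. With only debris gated out, I divide double-negative neutrophils by all neutrophils. Trypan blue would overlook early apoptosis.

The exact safe delay is uncertain, so I will first compare paired tubes isolated at once and at my longest delay, checking each against 80% viability.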